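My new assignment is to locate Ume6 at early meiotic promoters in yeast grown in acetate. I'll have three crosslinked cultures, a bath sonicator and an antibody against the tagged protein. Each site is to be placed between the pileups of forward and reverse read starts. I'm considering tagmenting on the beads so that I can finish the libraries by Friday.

That shortcut would cost me the signal I need. With Ume6 in sonicated yeast chromatin, tagmentation puts many 5′ ends on the wrong side of the site, giving poorer end resolution than ligation. Its reach beyond a few yeast factors is unsettled, but mine is the best-known case.

I'll shear to 100–500 bp, pull down Ume6 and ligate adapters to the sonicated ends. Then I'll shift both strands inward by half their peak separation and take the summits. Near-base positions would call for ChIP-exo 5.0. For this map, I'll ligate.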